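What leaves with the material we throw away? In sequencing surveys of food bacteria, primers for the gene gyrB also copy its relative parE, which supplies most reads for certain species. Deleting those reads as off-target makes these species seem scarce and inflates the others.

In serum analysis, proteins are precipitated with solvent and discarded. Unless the serum is acidified first, many metabolite signals are weaker, probably because molecules bound to the proteins go out with the pellet. In both cases, tidying appears to remove a particular class of target.

Now take a problem from bacteriology.

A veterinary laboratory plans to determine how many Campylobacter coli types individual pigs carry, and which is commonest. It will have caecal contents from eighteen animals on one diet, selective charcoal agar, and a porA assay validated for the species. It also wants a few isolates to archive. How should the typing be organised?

The tidy option is to type neat, separate colonies and discard the plate. The smeared growth then corresponds to the deleted reads and the pellet, and any type concentrated there would be undercounted, making mixed carriage look uniform. Deleted reads can be restored from a file, but an autoclaved plate cannot, so material must be saved at the outset.

For chicken caeca, dozens of matching colonies cannot establish dominance or exclude other abundant, culturable types. The reason is unsettled, and pigs need their own check.

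Reserve a frozen portion of each homogenised sample. Plate another, pick and type colonies, and then collect everything on the agar. Sequence porA amplicons deeply from sample and sweep, taking abundance from the former. For each sweep type of frequency p missing from n picks, calculate (1 − p)^n. A tiny value would indicate systematic disagreement.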